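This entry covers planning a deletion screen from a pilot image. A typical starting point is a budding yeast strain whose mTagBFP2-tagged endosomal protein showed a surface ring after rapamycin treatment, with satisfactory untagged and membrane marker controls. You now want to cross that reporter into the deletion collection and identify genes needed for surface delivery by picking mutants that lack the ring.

1. Postpone the crosses. Many mTagBFP2 fusions intermittently produce spurious rings that pass both controls, so ringless mutants could be false hits.
2. Build an otherwise identical GFP reporter, so that only the fluorophore differs.
3. Image both together, with and without rapamycin, on at least three days. Score ring frequency daily to expose variation.
4. Screen with GFP only if its rings reproducibly follow treatment. Blue-only rings are probably artifacts. Evidence for this problem is qualitative and limited, so let your comparison decide.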